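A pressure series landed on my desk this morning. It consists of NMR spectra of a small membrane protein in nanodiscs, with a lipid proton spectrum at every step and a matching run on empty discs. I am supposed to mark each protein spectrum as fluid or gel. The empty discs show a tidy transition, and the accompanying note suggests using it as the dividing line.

Acyl-chain signals fade as pressure orders the lipids, and an embedded protein can hinder that ordering. In 10 nm DMPC discs, the delay can be around 600–650 bar, worth roughly 10 °C. Borrowing the empty-disc boundary could therefore make me call fluid samples gel.

That figure has a narrow basis, so I'll plot the loaded discs' own acyl-chain intensity against pressure and divide the series at its sigmoidal inflection. Higher pressures get the label "outer lipids gelled," because simulations suggest that the two innermost shells stay disordered.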